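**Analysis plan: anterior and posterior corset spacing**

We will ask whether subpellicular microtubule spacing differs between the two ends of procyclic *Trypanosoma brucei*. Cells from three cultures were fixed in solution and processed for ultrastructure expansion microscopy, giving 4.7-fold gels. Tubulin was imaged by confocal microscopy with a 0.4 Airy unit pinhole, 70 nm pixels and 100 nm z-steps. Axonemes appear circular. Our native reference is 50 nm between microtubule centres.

We will set the detection window from a broad survey of our own corset images before running the batch. Scaling the reference by the gel factor would centre it on 235 nm, whereas this array usually appears near 300 nm, as though expanded sixfold. Well-preserved axonemes and proportionate cell lengths give no protection, because one structure cannot calibrate another.

The survey will use ten patches covering both cell ends, each near the coverslip and parallel to it. We will average the corset planes, take two-dimensional Fourier transforms, and locate the strongest band between 190 and 470 nm at right angles to the microtubules. Each band must regenerate the stripes on inverse transformation, and its complement must be largely free of them. The unresolved microtubule quartet will be excluded.

The final window will be centred on the survey mean and span its variation. We anticipate 240–380 nm, but that expectation has a narrow evidence base and will yield to our measurements. For each end, we will report expanded period, period divided by 50 nm, and gel factor.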